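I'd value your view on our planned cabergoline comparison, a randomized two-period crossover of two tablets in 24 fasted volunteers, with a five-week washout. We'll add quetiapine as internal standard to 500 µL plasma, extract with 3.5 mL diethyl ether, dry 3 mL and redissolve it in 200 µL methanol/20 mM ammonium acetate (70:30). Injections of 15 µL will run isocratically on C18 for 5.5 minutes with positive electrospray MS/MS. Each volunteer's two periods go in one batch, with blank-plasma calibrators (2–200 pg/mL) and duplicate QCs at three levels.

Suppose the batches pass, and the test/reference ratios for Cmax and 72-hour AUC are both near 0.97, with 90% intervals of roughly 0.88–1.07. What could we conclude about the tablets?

The main analytical concern is that quetiapine is chemically unlike cabergoline and may elute at a different time, so extracted plasma components could alter their ionization unequally. Calibrators and QCs made in blank plasma would not reveal a bias peculiar to one volunteer.

To change the conclusion, however, that bias must differ systematically between tablets. Each volunteer supplies both profiles, fasted and analysed in one batch, so a personal proportional bias cancels in the ratio. Day-to-day variation mainly widens the intervals, which already include it. A formulation-specific bias of roughly 10% would be needed to move the lower limit to 0.80. That is implausible after ether extraction, which leaves most salts, proteins and phospholipids behind, particularly across 72 hours of sampling.

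Residual drug from the first period is also unlikely to matter. With a half-life of roughly 65 to 110 hours, five weeks allows more than seven half-lives and leaves under 1%. Truncating AUC at 72 hours is accepted for such a slowly eliminated drug.

Both 90% intervals lie within 0.80–1.25, so the tablets can be concluded to be bioequivalent in rate and extent of absorption at the tested dose under fasting conditions.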